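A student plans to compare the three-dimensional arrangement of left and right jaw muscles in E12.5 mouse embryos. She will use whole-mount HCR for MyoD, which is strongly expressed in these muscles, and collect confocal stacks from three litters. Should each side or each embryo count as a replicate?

Any count presumes that staining works throughout a thick specimen. Agents that penetrate badly understate what lies inside, much as an antibiotic can seem inactive against bacteria in an implanted tube, probably because tissue plugs it. In jaw whole mounts, poor access probably explains why faint early Scx is missed, so onset must be called on fresh-frozen sections.

That error, however, requires a signal near the detection limit. This student is tracing the shape of a strongly expressed domain, a task that whole mounts perform well.

She should keep her preparation and count embryos, treating the two sides as a pair. She should image with constant settings, calculate one left–right difference per embryo for each measurement, and account for litter in the analysis.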